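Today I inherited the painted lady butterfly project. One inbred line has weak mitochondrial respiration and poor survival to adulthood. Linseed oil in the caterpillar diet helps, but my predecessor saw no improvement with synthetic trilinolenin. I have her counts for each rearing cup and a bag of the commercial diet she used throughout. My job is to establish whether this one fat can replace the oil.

The label on the bag lists methylparaben, which is the nipagin used in fly food. It can damage mitochondria, exactly where this line is already weak. My first instinct was that an ingredient present in every cup must cancel out. That only holds if it affects all treatments alike. A slightly harmful synthetic fat might lose its entire advantage in that background while linseed oil keeps working.

I will order the same diet without methylparaben and add it back to half. Each half gets three treatments: nothing, trilinolenin and linseed oil, prepared as she prepared them. Both the weak line and a healthy line will go through all six, in independent groups. The healthy caterpillars should help expose any harm from the fat. I will keep the diet fresh and score spoilage.

What I need is the fat's survival advantage over its matched control, and how much that advantage grows without preservative, with uncertainty calculated across groups. The plain, preservative-free cups will stop me from mistaking relief of toxicity for rescue.

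This idea rests on one fly mutant and may not carry over. If the fat fails on both diets, I will turn to purity, dose and absorption.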